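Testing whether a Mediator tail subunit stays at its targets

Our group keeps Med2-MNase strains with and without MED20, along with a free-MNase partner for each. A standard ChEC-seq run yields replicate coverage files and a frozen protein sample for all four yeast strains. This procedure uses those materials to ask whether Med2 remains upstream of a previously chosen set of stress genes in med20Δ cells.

1. Run westerns on all four samples and overlay the depth-scaled free-MNase profiles. Losing MED20 could change the control's abundance or cleavage, and a k-fold rise in that denominator falsely lowers log2 enrichment by log2(k).
2. When protein levels or control profiles differ, use each gene's transcription end site as its reference. This open, normally Mediator-free DNA shares the upstream region's enzyme exposure. It is unsuitable if the factor binds there or the mutation selectively changes its accessibility.
3. Total the 500 bp before the transcription start, by strand (U), and the 500 bp centered on the end site (T). Convert to counts per million and average concordant replicates. Drop genes whose low T makes ratios erratic.
4. Compute E = log2(U/T), then E(med20Δ) − E(wild type), so that free MNase never enters the denominator.
5. Display E for free MNase purely as a negative control. Expect low, similar values, well below wild-type Med2. A shift matching the fusion's undermines any binding claim.
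6. Test the stress genes together by Wilcoxon rank-sum, because single-gene calls are unvalidated. Verify key conclusions by ChIP.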